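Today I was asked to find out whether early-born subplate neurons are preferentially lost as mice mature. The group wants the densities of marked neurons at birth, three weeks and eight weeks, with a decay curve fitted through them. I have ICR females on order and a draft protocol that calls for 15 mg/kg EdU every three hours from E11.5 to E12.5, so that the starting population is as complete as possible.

My curve needs living animals at every age, so I have to settle whether these litters can be raised. Even four-hour spacing at this dose and stage leaves almost no pups, through stillbirth or abandonment. I have no reason to expect three hours to be kinder. Four-hourly dosing is workable a day earlier, but that tolerance does not carry forward.

I will rewrite the protocol as four intraperitoneal injections of 15 mg/kg at six-hour intervals, totaling 60 mg/kg. I could be tempted to keep the frequency and shrink the doses, but that is untested, and the handling itself may be harmful.

I cannot put a firm number on survival yet. I will follow pilot litters through nursing, log the losses, and reduce the injections further if they are heavy. That yield will determine how many dams three ages require.

Then I will check newborns against a single-pulse control, looking for about five times the labeled subplate density. I will describe the cohort as broadly labeled, without claiming completeness, and fit the curve using matched rostrocaudal levels, corrected for cortical growth.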